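How do you know that you have waited long enough? In small amounts, the enzyme ACF moves a nucleosome, a protein spool wrapped in DNA, to a fragment's centre within hours. Certain lopsided nucleosomes then continue toward the far end, but this shows only much later, probably because equilibration is slow.

Brain slices from old rats pose a similar problem. Tested when younger slices already respond well, they seem poor at weakening their synapses, yet they nearly catch up after further rest. The mechanisms differ, but in both cases capacity can be judged only once the response stops changing.

**Exercise**

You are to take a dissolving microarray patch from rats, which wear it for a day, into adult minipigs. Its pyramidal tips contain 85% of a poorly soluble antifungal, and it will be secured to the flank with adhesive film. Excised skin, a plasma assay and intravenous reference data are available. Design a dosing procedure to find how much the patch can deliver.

**Solution**

The open choice is when to stop. The rat's single day resembles the short enzyme run or the early slice test, and the response still developing is the release of tips from their backing. Stopping early extracts them, making a capable patch seem ineffective. Because removal is final, the time course needs separate groups.

In living minipigs, tips consisting mostly of poorly soluble drug can take days to dissolve, and 24 hours may leave almost no depot. Excised skin releases them within hours, perhaps because it is soaked, so wear must be established in vivo.

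Compare 24 hours, 48 hours and at least one longer period, since two days is only a starting point. Seek the shortest tolerated wear with tips gone, residual drug at a plateau and exposure continuing after removal. Then calculate the absorbed fraction as (patch AUC / loaded dose) / (intravenous AUC / intravenous dose), where AUC is the area under the plasma curve.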